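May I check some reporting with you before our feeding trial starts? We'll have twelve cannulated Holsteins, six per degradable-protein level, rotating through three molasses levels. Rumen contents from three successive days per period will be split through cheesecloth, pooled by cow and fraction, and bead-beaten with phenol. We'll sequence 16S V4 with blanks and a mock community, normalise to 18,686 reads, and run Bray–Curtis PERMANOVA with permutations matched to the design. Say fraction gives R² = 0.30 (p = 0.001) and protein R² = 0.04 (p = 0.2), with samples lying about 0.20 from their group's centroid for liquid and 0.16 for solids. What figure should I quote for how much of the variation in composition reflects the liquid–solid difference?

PERMANOVA divides the total squared Bray–Curtis dissimilarity into separation between group centroids and scatter around them, and R² is the separation's share. I did pause over liquid being more scattered than solids, since unequal spread can influence the p-value. But 0.20 against 0.16 is modest, and each cow supplies both fractions every period, so the design is balanced. That extra scatter also counts as within-group variation, so it isn't being credited to fraction.

So quote 30%. I'd write, "Rumen fraction accounted for 30% of the variation in community composition (Bray–Curtis PERMANOVA, R² = 0.30, p = 0.001)," and give the two dispersions alongside.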